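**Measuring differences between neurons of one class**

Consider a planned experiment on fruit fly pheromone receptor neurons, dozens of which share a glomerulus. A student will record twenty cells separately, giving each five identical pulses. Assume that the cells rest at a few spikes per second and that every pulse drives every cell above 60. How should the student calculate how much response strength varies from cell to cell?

A hasty standard deviation of all hundred responses would confuse differences between cells with fluctuations between trials. The two must be separated, and the spike records contain what is needed.

A second technique would be called for if the argument rested on apparently silent cells. With faint stimuli, calcium imaging of converging terminals can register activity that electrodes overlook, even in an average of many neurons. Here each cell fires far above its resting rate on every pulse, and individual recordings are the proper way to compare cells.

Choose one response window before examining the records. For each trial, divide the spike count by the window's duration and subtract the prestimulus rate. Compute each cell's mean and sample variance over its five trials. Let B be the sample variance of the twenty means, and W the average within-cell variance. Provided that responses do not drift across pulses, the between-cell variance is estimated by B − W/5, taken as zero if negative. Report its square root alongside the overall mean, using the electrode data as they stand.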